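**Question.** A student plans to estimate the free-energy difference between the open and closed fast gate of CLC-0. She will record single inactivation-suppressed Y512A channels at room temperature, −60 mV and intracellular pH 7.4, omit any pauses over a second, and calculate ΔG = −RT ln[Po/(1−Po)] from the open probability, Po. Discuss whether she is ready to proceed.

**Model answer.** The calculation allows only two states, so it requires a suppressed process to contribute nothing. Systems that are nominally off often retain activity whose effects accumulate. For example, a drug-dependent cell-labelling switch can mark mammary cells in pregnant mice without the drug, probably through promoter leak.

Here, residual slow gating would be scored as closed fast gates. Po would be underestimated, making opening seem less favourable than it is.

She should amend the plan. Y512A inactivates frequently under these conditions, and closures under 200 ms both pass her one-second rule and blend with fast events. She should use the much cleaner C212S, or fit the fast zero-current time constant and wholly exclude closures longer than five times that value, about 50 ms, before calculating Po.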